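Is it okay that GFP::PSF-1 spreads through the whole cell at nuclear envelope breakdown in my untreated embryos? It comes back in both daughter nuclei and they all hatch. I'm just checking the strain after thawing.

Yes, that's exactly what it should do. Most PSF-1 is soluble in the nucleus, and the fraction in replicative helicases is unloaded as replication finishes, so the GFP disperses when the envelope breaks down and is reimported into the daughter nuclei.

With that pattern and full hatching, the strain is good to use. Give it two or three well-fed generations after the thaw before quantitative imaging, and freeze a few replacement vials from a plate of freshly starved L1s.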